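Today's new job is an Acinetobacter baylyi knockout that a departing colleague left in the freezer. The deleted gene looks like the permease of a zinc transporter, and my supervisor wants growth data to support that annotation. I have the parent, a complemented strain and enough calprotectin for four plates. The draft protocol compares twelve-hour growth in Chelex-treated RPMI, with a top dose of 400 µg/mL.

Growth under calprotectin reflects two shortages at once, because the protein binds both zinc and manganese. If I leave both scarce, even the parent may barely grow, and a real permease defect could disappear. Manganese therefore belongs in every well of my principal titration. Saving it for an add-back control would spend most of my protein on the wrong comparison.

I'll supplement the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, omit zinc, and mix four parts with one part calprotectin in its calcium-containing buffer. MnCl₂ will be 25 µM in the wells, above the roughly 17 µM my highest dose can bind. Overnight cultures go 1:20 into unsupplemented treated medium for an hour, then 1:50 into the plate.

Each strain gets normalized to its own protein-free wells in matching medium. Any knockout deficit should disappear with 25 µM zinc or complementation, and I'll confirm it with TPEN in rich broth.

Not every lab sees this benefit, so plate one will check manganese tolerance, dose range and timing.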